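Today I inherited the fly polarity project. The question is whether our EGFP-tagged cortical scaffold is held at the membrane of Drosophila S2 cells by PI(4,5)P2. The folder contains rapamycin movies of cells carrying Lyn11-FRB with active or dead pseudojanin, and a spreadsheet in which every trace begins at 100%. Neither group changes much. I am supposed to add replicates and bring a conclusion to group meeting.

What I cannot find in this folder is a cell without Lyn11-FRB. That matters because the anchor alone can reduce a peripheral protein's membrane localization. It would do so in both groups, and starting every trace at 100% would conceal it. I might be watching only a tightly bound remainder, and more replicates would not tell me.

My first transfection will therefore cover scaffold alone, scaffold plus anchor, the complete system, and free EGFP. I will match expression, total DNA and imaging time. Lipid reporters get their own wells, since they too can displace the scaffold.

Before adding any drug, I will measure mean membrane intensity M and cytosolic intensity C, then compare L = 100 × M/(M + C) directly across conditions. I will also see whether the usual cortical patches survive.

Free EGFP tells me what total release would look like: the normalized trace would settle at 100 × L(EGFP)/L(baseline). Supposing EGFP gave 15, a baseline of 45 could fall to a third, whereas a baseline of 18 could fall only to about 83%.

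If the anchor lowers L, I will try less of it or another tether. I can trust either fix only once the baseline recovers and rapamycin still releases a PI(4,5)P2 reporter.

The flat traces also deserve a test with no anchor. I will co-express constitutively active 5-phosphatase IV for around 14 hours and compare it with inactive enzyme and scaffold alone. To know this works in S2 cells, I need the PI(4,5)P2 reporter to leave while a phosphatidylserine reporter stays. Loss with active enzyme only would support dependence through recruitment, assembly or something indirect. Direct binding would need PI(4,5)P2 vesicles, with and without phosphatidylserine.

The evidence for this interference is narrow, and it may not apply in flies. If my baselines agree and sit well above EGFP, the existing movies stand as a test of retention over minutes.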